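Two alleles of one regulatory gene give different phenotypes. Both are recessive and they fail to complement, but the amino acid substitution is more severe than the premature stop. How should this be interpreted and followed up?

The likeliest interpretation is that both are loss-of-function alleles, but the stop is not a null. A late stop can leave a partly active protein, while an early one can be bypassed by reinitiation, exon skipping or readthrough. A substitution in a critical domain can easily do more damage.

Alternatively, the stop is null and the missense protein is worse than none, because it occupies partners or binding sites that a related protein could otherwise use, or because it normally switches from repressor to activator on a signal and is stuck repressing. Such a gain of function can be recessive and rescuable if wild-type protein outcompetes it. A second mutation in either background could also explain the difference, as could upregulation of related genes triggered by decay of the nonsense transcript, which occurs in some animals.

I would first backcross both alleles or remake them in one background, and confirm rescue by a wild-type copy. Then compare them with a complete deletion, both as homozygotes and over the deletion.

If the deletion resembles the substitution, the stop is leaky or compensated. Check its position against the known isoforms, measure its transcript and those of any paralogs, and blot with antibodies to both ends of the protein. If the deletion resembles the stop, the missense protein is interfering, and expressing it in the deletion should worsen the phenotype. Infer the gene's normal role from the deletion, measuring targets with and without any inducing signal, since a switch's null can look normal at rest. Where a deletion is impractical, knock down each allele and verify depletion: a leaky stop should worsen, while an interfering missense mutant should improve toward the null level.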